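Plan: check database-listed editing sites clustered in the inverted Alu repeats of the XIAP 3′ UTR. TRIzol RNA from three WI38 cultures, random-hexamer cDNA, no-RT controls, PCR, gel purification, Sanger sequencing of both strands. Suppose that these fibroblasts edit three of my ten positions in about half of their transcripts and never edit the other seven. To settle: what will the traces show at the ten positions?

Inosine pairs with C during reverse transcription, so I will read an edited adenosine as G. Sanger sequencing averages the molecules, so partial editing gives two superimposed peaks.

Could a DNA variant imitate that? XIAP is X-linked and WI38 is female, so a heterozygous site could give a mixed peak if the culture contains cells expressing each X. But explaining my pattern would take three A/G variants falling exactly on listed editing sites, which is unlikely, and here I am taking the editing as given. Sequencing genomic DNA would document that for others without changing my prediction.

I also wonder whether the paired Alus could impede reverse transcription and favour edited molecules. That might shift the ratio somewhat, but hiding a half share would take a severalfold bias or more. With primers in unique flanking sequence and clean no-RT controls, I expect a readable, RNA-derived product.

So I expect overlapping A and G peaks of roughly similar height at the three edited positions in the sense read, and overlapping T and C peaks in the antisense read, in all three cultures. The heights need not be exactly equal. The other seven positions will show a single A, or T on the opposite strand.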